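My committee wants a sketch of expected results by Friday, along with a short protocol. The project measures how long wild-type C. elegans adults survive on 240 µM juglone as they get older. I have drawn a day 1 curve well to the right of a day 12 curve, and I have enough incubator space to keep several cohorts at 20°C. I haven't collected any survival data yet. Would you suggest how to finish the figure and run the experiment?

Adult worms can gain stress resistance before they lose it. On acute juglone, day 1 may be your most sensitive group, so using it as the sole young reference could conceal the later decline.

Redraw the sketch with day 3 surviving longest, day 12 next and day 1 shortest. Mark it as tentative and leave the hours unnumbered. Results are mixed across laboratories, and your own pilot must establish the order and spacing.

For the protocol, test days 1, 3, 5, 8 and 12 and measure decline from the observed maximum. Log hours since the final molt, and stagger cohorts onto the same fresh plates. Count deaths hourly in at least three biological replicates of twenty worms per age. Use 25 µM FUdR from adulthood to stop internal hatching.

Alongside, run 2–4 mM paraquat with daily scoring and 37°C plate heat, where early adults should outlast old ones. Repeat the early juglone and heat tests without FUdR. Treat a juglone-only reversal as specific to that assay, and leave its cause open: uptake differences are untested, and early gains can reflect real protection.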